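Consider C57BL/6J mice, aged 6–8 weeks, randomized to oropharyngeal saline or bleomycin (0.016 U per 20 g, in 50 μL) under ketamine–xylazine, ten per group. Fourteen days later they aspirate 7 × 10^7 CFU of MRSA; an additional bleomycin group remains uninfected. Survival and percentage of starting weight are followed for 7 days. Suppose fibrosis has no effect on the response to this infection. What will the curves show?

Let's follow body weight from the first dose. Bleomycin at 0.016 U per 20 g is 0.8 U/kg, a modest dose. Mice eat and drink less during the inflammatory phase, typically losing roughly 5–10% by days 7–10. By day 14, most are stable or regaining weight.

Could that history make infection look worse? It would if mice arrived close to the humane weight limit or were still declining. With a limit around 20–25%, that requires a much larger lingering deficit than we expect in most animals at this dose. Using infection-day weight as 100% removes the earlier offset, and the uninfected bleomycin group reveals any continuing loss or deaths. Using pre-bleomycin weight would simply carry that offset into the plot.

Next comes the inoculum. Some is swallowed, and the rest reaches the lungs, where inflammation causes reduced intake and water loss. For these mice, 7 × 10^7 CFU is generally sublethal, although strain matters. Our last possible loss is from the average itself, since dead mice stop contributing weights, but with few deaths this bias is small.

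If fibrosis has no effect, we should see similar curves in both infected groups: a rough 10–15% drop over one to three days, substantial recovery by day 7, and survival at or near 100%. Uninfected bleomycin mice should stay level or gain slowly. Substantial excess mortality or sustained weight loss in infected bleomycin mice, beyond that control, would argue against our supposition.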